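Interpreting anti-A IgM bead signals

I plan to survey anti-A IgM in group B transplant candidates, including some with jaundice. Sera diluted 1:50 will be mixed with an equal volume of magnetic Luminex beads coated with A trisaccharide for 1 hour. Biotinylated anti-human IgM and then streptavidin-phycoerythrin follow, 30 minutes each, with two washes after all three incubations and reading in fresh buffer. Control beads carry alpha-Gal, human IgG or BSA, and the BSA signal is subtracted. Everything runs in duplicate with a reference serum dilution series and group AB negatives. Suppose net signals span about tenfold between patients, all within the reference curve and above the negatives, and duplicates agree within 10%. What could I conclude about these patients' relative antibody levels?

Bilirubin from jaundiced patients could matter if enough remained to block binding or absorb light. However, serum is diluted 1:100 during binding, leaving only a few micromolar even in marked jaundice, mostly held by albumin. Six washes then precede reading in fresh buffer, and bilirubin absorbs mainly blue light, away from phycoerythrin's green excitation and yellow-orange emission. It cannot plausibly produce a tenfold spread. The signals exceed the negatives, lie within the reference curve and vary far more than the duplicates do. You can conclude that these patients, including those with jaundice, differ substantially in anti-A IgM, and you can rank them and read their fold differences from the reference curve.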